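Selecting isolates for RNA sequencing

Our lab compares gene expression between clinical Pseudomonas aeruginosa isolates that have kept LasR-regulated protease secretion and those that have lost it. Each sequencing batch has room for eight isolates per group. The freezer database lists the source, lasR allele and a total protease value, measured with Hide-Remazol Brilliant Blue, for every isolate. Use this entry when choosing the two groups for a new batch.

1. Do not pick groups from the database value. Some lasR mutants digest hide normally despite losing most of their casein and elastin activity, so they would enter the intact group and dilute expression differences. A well-behaved reference pair does not exclude this.
2. Grow candidates in replicate under identical conditions and equalize filtrates by harvest OD600, so that poor growth does not mimic protease loss.
3. Measure both skim milk clearing and Elastin-Congo Red digestion. The first covers several LasR-regulated enzymes, and the second chiefly detects LasB.
4. Include medium and heated-filtrate blanks to reveal background, plus wild-type dilutions because zones do not scale proportionally with activity.
5. Without consulting the alleles, fix cutoffs between parent and mutant controls. Include clinical pairs where available, because strain background matters.
6. Fill the intact group with isolates that retain both activities and the reduced group with those low in both. A high hide value never changes this assignment. Retest ambiguous candidates before spending sequencing slots on them.
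7. Compare assignments with lasR and record confirmed exceptions. Support for these assays comes from few backgrounds, so they may not detect every mutant.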